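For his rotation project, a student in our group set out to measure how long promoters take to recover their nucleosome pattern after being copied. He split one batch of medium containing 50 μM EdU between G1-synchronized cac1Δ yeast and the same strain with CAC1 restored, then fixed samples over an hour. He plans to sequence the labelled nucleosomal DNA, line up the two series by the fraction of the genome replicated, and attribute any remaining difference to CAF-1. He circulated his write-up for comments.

Lining up samples by replication progress is the natural first move, but it corrects only timing. EdU at a dose that CAF-1-proficient cells tolerate can provoke a checkpoint response and severely hamper replication in cac1Δ. His matched samples could therefore compare stressed forks with healthy ones.

I recommend replacing EdU with an isotope shift in both strains. He should make their DNA fully heavy using ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, apply alpha factor for 90 minutes in heavy medium and 60 in light, and release into light medium at 23°C. Samples fixed across roughly 33 to 80 minutes are digested with MNase, and the purified DNA is spun to equilibrium in CsCl. Copied fragments are heavy-light, while uncopied ones stay heavy-heavy. He should sequence both from each digest, verify similar spreading from origins, and compare their promoter profiles.

Enrichment will drop to about a third of what EdU gives. Simply lowering the dose is unvalidated, and the sensitivity itself rests on limited evidence, so he would first need to compare S phase and checkpoint activation in labelled and unlabelled cultures.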